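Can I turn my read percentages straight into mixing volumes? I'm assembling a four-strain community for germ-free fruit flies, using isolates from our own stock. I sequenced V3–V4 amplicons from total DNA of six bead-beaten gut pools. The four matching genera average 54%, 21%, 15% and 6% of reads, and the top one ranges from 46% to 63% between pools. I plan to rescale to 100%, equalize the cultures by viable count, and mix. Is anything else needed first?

Your plan is fine. Read percentages are a particular worry when they come from reverse-transcribed RNA, because differences in ribosome content can make one taxon look far more numerous than it is. A mixture that copies them can harm the host. You amplified total DNA, so that distortion is absent and there is no reason to repeat the survey or mark down your top genus.

Divide each percentage by their sum, 96. For one millilitre, that gives about 563, 219, 156 and 62 microlitres. The leader ends up near 56%, comfortably within its observed range, so rescaling gives you no reason to add members either. Grow the strains individually, equalize them in nutrient-free buffer, and base the overall dose on plate counts of food from your stock vials.

Then do the ordinary validation, since DNA only approximates cell numbers and success varies from lab to lab. Score survival and weight in replicate vials against flies with their natural community and flies with none, and plate some survivors' guts to see what established.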